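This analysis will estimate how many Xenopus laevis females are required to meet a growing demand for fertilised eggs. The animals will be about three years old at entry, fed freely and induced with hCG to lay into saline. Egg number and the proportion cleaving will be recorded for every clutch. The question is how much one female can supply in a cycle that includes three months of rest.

Assuming one clutch per cycle would understate capacity, because rested females lay about as much again a week later. With ethical approval, we will give 500 U hCG on days 0 and 7, then rest them, accepting a higher but transient second corticosterone peak. Cleaving embryos per cycle will equal eggs multiplied by cleavage proportion, summed over both clutches. Second clutches cleave less, possibly for unrelated reasons, so we will compare them with rested females' clutches over several sessions, using shared sperm. If they consistently fall short, we will inseminate extra eggs according to the observed ratio.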